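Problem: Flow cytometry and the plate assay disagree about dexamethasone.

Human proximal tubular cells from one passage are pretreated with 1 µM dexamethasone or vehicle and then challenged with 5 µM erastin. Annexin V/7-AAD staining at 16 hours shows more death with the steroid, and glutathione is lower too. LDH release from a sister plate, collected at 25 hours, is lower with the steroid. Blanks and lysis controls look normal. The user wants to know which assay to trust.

The two readouts were taken nine hours apart, which is long enough for the steroid's effect to change direction. Both may be correct. Low glutathione favors early death, but dexamethasone also induces ferritin and shrinks the labile iron pool, which probably lets vehicle cultures overtake treated ones. Discarding either assay could throw away half the answer.

1. Run both assays at matched times, from the first deaths until controls are largely dead. Give every well the same pretreatment. This step is the one that settles the disagreement.
2. Score cells negative for both stains as alive. For each time and replicate, compute R as the live fraction in dexamethasone plus erastin divided by that in vehicle plus erastin. Report reversal only if R passes from under 1 to over 1 and the treatment-by-time interaction supports it. Avoid collapsing the series into an area or midpoint.
3. Check that each group's cumulative death never declines. A decline suggests regrowth or cell loss, so collect floating cells too.
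4. Support the late LDH result with C11-BODIPY oxidation, and verify rescue by ferrostatin-1 and by deferoxamine.
5. Add ferritin heavy chain and labile iron to your glutathione measurements at early and late times, including wells given steroid alone. Load FerroOrange at 1 µM in serum-free medium for 30 minutes, then read at once, unwashed. Ferritin can already be high during sensitization, so it does not prove protection.
6. Try other inducer classes, recording exposure times. Protection is more likely with sorafenib or FINO2 than with RSL3 or FIN56, and a negative GPX4 inhibitor result does not rule it out.
7. Titrate dexamethasone and silence its receptor. Expect silencing to eliminate protection and weaken ferritin induction.

This behavior is known from a single cell line, so your cells may cross at another time or never. The link to iron is correlative. Check whether restoring iron or knocking down ferritin removes the late advantage.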